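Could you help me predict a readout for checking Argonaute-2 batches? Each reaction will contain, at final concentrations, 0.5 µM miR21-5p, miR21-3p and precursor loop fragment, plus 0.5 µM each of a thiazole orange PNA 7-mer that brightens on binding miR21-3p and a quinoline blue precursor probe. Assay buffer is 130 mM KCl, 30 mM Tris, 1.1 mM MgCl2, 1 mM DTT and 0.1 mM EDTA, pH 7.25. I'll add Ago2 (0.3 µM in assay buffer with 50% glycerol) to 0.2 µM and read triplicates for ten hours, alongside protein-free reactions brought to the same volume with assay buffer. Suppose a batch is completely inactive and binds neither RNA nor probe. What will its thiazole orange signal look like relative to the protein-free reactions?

Let's write down what goes into each well. Taking Ago2 from 0.3 to 0.2 µM means that the stock supplies two thirds of the final volume. Our protein wells therefore contain about 33% glycerol, while the protein-free wells contain none. The salts, RNA and probes match, but the solvent does not.

Does the dye care? Thiazole orange is dim when its two ring systems can twist and shed excitation energy, and bright when that motion is restricted. Binding restricts it, but so does viscosity. A percent or two of glycerol would hardly matter, whereas 33% makes the solution roughly three times as viscous. With inactive Ago2, most miR21-3p should stay paired with miR21-5p, leaving much of our short probe unbound. That mobile, dim population is the one most sensitive to viscosity. Contacts with its own PNA bases already restrain the dye somewhat, so we shouldn't assume a full threefold gain, but a rise of tens of percent to around twofold is a reasonable rough estimate. Subtracting or dividing by a glycerol-free control won't cancel it.

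Glycerol also modestly destabilises duplexes, which could expose some miR21-3p or weaken probe binding. The direction of that effect is less certain, and it is probably secondary to the direct effect on the dye.

So we should expect a completely inactive batch to read brighter than the protein-free reactions, which could be mistaken for strand release. The excess should mostly appear from the first reading and persist as an offset, whereas real loading should build over time. We should give the controls the same two-thirds volume of assay buffer containing 50% glycerol, or exchange the Ago2 into glycerol-free buffer just before use. Against that matched control, the inactive batch should overlay the baseline, and a further rise can be credited to the protein preparation.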